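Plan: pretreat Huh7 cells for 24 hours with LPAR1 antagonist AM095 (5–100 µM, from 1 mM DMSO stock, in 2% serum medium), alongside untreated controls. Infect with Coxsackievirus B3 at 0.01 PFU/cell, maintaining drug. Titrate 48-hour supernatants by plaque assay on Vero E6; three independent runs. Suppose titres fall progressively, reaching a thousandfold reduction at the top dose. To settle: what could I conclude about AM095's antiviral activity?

I could conclude nothing yet about AM095 itself, because the solvent could account for the fall in titre.

Reaching 100 µM from a 1 mM stock is a tenfold dilution, which puts the cells in 10% DMSO. Even 5 µM carries 0.5%, and 25 µM carries 2.5%. Solvent rises in step with drug while the untreated controls get none, so a smooth dose response is expected either way. About 72 hours in 10% DMSO with low serum will severely damage or kill Huh7 cells. At 0.01 PFU per cell, yield depends on several rounds of replication in healthy cells, so that damage could easily cost three logs. Three independent runs would simply reproduce it.

Remake the stock at around 50 mM, solubility permitting, and hold DMSO at 0.2% in every well, including a vehicle control. Measure viability in uninfected cells at each dose over the same 72 hours. A titre reduction against matched vehicle, at doses that leave the cells healthy, would then support antiviral activity.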